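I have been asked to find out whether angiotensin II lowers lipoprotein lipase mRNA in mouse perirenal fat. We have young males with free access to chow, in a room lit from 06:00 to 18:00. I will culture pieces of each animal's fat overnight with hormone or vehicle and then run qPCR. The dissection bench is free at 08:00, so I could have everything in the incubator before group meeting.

I should book noon instead, six hours after lights-on, and leave the food in. Feeding alone is not enough in male rats, whose perirenal fat shows this suppression when taken at mid-light or lights-off, but not at lights-on or mid-dark. Responsiveness follows the abundance of phospholipase C β4, which relays the signal. My 08:00 slot is untested and sits near an unresponsive time. The rat evidence is thin and mice may differ, so I will first compare the hormone's effect in fat taken at 06:00 and at noon.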